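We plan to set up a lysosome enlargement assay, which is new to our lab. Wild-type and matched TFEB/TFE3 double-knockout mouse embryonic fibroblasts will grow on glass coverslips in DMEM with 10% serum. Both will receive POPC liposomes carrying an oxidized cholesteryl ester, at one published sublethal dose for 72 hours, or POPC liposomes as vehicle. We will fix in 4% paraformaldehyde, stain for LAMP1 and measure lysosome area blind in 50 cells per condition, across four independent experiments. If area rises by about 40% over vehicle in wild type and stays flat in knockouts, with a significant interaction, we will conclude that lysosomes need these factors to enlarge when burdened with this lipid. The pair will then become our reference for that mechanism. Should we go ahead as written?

What would the expected result show? Blinding, vehicle controls and an interaction test would establish that these two lines respond differently, provided I treat the four experiments as the replicates. Fixation and POPC are shared across conditions, so neither worries me much.

Could knockout lysosomes already be too large to swell further? The vehicle arm will reveal any baseline enlargement if I read absolute areas. Could the dose kill knockouts selectively? Its safety may not transfer to them, although substantial loss should be evident on the coverslips.

Do I know that the knockout lysosomes are burdened at all? No, I only know that the medium is the same. TFEB and TFE3 regulate endocytosis and trafficking as well as lysosome biogenesis, so knockouts might deliver less lipid to their lysosomes. Their area would then stay flat in healthy-looking cells, reproducibly and with a convincing interaction. LAMP1 staining cannot distinguish that from loaded lysosomes failing to enlarge, which is the claim being made.

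Would restoring TFEB settle it? Not alone, because it could restore delivery and enlargement together. It does answer a separate doubt, since even matched fibroblast lines can diverge, and four repeats of one pair would repeat any clonal quirk.

So would I go ahead? Yes, with two additions. First, I would include a nonexchangeable fluorescent lipid tracer in the liposomes on parallel coverslips and compare its signal per cell within LAMP1 compartments, early and at 72 hours. If knockouts load less, I would compare areas at doses giving matched loading. Second, I would require rescue before adopting the pair as a reference.

I am fairly confident that the assay can detect the difference, but unsure that delivery will prove equal. Without that measurement, I could claim only that the knockout line does not enlarge its lysosomes at this external dose.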